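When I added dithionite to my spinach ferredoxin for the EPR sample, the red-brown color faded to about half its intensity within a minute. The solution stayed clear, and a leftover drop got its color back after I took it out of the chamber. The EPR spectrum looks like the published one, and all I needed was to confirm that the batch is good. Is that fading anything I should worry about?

No, that fading is exactly what should happen. Dithionite reduces the [2Fe-2S] cluster, and the reduced form absorbs roughly half as strongly around 420 nm. It is also the form that gives the EPR signal.

The color returned because air reoxidized the cluster, which shows that it stayed intact. Together with the clear solution and the matching EPR spectrum, that confirms your batch is good, so go ahead and use it.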